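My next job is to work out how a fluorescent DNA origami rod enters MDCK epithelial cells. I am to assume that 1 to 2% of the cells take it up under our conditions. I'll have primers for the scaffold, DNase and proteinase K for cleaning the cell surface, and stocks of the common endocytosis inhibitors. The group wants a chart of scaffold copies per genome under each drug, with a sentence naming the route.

Each bar will pool a few active cells with a huge inactive majority. If a drug admitted similar amounts of origami into several percent of that majority, I could abolish normal uptake and still draw a taller bar.

Some inhibitors do raise stripped qPCR readings roughly 5- to 30-fold in tumor cells where about 1% take up DNA. Whether origami in epithelial cells behaves that way is unknown, but our low uptake makes it worth checking. I can't borrow a list of safe drugs, as the offenders change from one cell type to another.

So I'll put a leakage check ahead of any interpretation. An impermeant dye goes in during origami exposure, and I'll compare treated and vehicle cells by flow cytometry. What matters is how much origami the dye-positive cells carry relative to ordinary uptake. If it is substantial, I'll start by trying reduced doses, replacement drugs or sorted intact cells. If it is slight, I can go on, provided that neither labeling nor the stripped signal has increased. If either has, I'll strip the dye-negative cells and image them to see whether the rods are on them or in them.

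For the chart itself, I'll follow these steps.

1. I'll titrate several inhibitors per route, with vehicle controls, for 30 minutes at 37°C, then wash.
2. I'll incubate 500,000 cells with 0.1 μg of origami in 500 μl of additive-free medium for 30 minutes in darkness at room temperature. After washing, I'll count labeled cells in a matching sample.
3. I'll strip at 37°C using 10 μg/ml DNase with 10 mM MgCl2 for 10 minutes, followed by 20 μg/ml proteinase K for 30 minutes. Each digestion gets two washes afterward.
4. I'll extract DNA, measure scaffold against a genomic locus, and plot the counts alongside, since the two can disagree.

Any tall bar that I can't explain will mark an untested pathway. My sentence about the route will rest on reproducible drops with independent drugs.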